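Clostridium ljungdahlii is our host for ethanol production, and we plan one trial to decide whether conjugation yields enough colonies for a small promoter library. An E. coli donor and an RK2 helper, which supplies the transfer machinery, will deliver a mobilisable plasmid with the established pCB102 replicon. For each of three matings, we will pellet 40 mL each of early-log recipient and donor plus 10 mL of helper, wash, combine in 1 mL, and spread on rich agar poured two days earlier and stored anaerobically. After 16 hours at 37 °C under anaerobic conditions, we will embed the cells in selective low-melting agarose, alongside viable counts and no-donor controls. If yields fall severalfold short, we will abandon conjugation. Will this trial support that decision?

A low yield would justify abandoning conjugation only if the cells had a fair chance to mate. Does the lack of oxygen deny them that? E. coli has less energy anaerobically, but it ferments on rich medium, and RK2 transfers into clostridia under these conditions. Sixteen hours should allow the helper plasmid to enter the donor and then mobilise the cargo.

Could the plasmid be lost after arrival? The pCB102 replicon is established in this host. Restriction may remove some incoming DNA, but the library would face the same barrier, so that loss belongs in the measurement. Low-melting agarose also keeps heat injury during selection small.

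Will the cells actually touch? RK2 has short, rigid pili and transfers far better on a solid surface than in liquid. Plate mating therefore depends on the liquid disappearing. One millilitre over a standard plate of about 57 square centimetres makes a film roughly 175 µm deep. Ninety millilitres of culture at a few hundred million cells per millilitre supplies around twenty billion cells, occupying only some tens of microlitres. Drained, they would form a packed layer several cells thick. Undrained, they remain a suspension that is over 95 percent liquid.

Would these plates absorb that much? They are only two days old, and anaerobic storage often means a closed jar, bag or humid chamber, where agar dries little. One millilitre is about ten times a normal spreading volume, so the film could persist for much of the mating. All three replicates would share that handicap, while viable counts and no-donor controls would look normal.

As written, I would not let this trial rule out conjugation. I think a severalfold loss from wet agar is a real risk, though its size depends on storage. Dry the mating plates beforehand, keeping them anaerobic, until a spare absorbs 1 mL promptly, and start the 16 hours only once the spread suspension has soaked in.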